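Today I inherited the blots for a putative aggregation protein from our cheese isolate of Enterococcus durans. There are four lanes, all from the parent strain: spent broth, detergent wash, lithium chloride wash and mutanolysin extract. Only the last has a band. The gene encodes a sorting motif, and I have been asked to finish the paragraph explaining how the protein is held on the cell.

Blots like these arise whenever a protein survives washing and comes loose as the wall is dismantled. A covalent link would do that, but so could tight binding or entrapment, even with no sortase present. So today I can write only "tightly wall-associated."

To say more, I need a strain lacking all sortases beside the parent, plus a target deletion to check the antibody. I will save the broth and give separate cell portions buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin in 0.5 M sucrose with protease inhibitors. I will match loading by optical density times volume and check that a known non-covalent binder washes off.

What I am looking for is signal moving into the mutant's broth or washes. That would support sortase dependence even with a strong digest band left over. If nothing moves, the question stays open, and I will try boiling purified walls in SDS or seeking the linked peptide by mass spectrometry.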